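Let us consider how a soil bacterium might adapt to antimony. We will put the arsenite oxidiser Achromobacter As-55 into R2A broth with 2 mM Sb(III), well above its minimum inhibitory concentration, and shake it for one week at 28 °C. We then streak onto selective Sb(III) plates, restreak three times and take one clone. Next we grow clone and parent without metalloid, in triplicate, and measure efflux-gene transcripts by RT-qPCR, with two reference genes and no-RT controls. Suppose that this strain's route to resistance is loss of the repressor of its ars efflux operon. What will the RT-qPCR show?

We will see much higher ars efflux transcript levels in the clone than in the parent, probably tenfold or more as a rough estimate. Without metalloid, the parent's ArsR repressor stays bound to the operator and keeps transcription low. The clone has lost that repressor, so it expresses the operon constitutively, while the reference genes stay steady.

Could we have selected a contaminant instead? It would have to enter an aseptically handled pure culture and also tolerate 2 mM Sb(III), whereas simple loss-of-function mutants arise readily in a large inoculum. A descendant of As-55 is far more likely, and we expect its efflux genes to be switched on without any inducer.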